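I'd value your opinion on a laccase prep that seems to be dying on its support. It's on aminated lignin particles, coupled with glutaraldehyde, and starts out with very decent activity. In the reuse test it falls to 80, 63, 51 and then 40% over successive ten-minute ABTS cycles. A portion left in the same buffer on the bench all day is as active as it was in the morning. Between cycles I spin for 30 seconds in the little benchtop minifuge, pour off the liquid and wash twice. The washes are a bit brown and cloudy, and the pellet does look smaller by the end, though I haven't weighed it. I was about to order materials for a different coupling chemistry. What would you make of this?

I think you're pouring your catalyst away, and I'd hold off on the order. Cloudy brown washes and a shrinking pellet suggest that 30 seconds in a minifuge leaves fine particles suspended. You lose a steady 20% or so per cycle, which fits losing the same fraction at each recovery, and the bench sample shows the enzyme is stable in that buffer.

To check, pool the liquid and washes from one cycle and spin at 15,000 g or so for ten minutes. Rinse any pellet, then assay it and the clear supernatant separately, allowing for any green colour already present. An active brown pellet confirms particle loss. Activity in the clear liquid means enzyme is leaching or, if it is still brown, that lignin is dissolving or staying colloidal.

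Then repeat the reuse test with that harder spin, pipetting off the liquid and washing only once. Resuspend thoroughly, because clumps will also read low. If the particles still won't pellet cleanly, run the cycles in a 0.2 µm spin filter. Dry and weigh the solid from parallel tubes before the first cycle and after the last, so you can report activity per milligram remaining. Removing the fines with a few short spins before coupling will make future batches easier to handle.

If activity per milligram still falls, the next suspect is the reaction itself, which your bench control doesn't test. Oxidised ABTS can react with lignin and damage the enzyme. Take one portion through all the spins and washes without ABTS and compare it with one given the full cycles. If only the ABTS portion declines, use less substrate or shorter cycles, or try 2,6-dimethoxyphenol.

Only real enzyme leaching would make me revisit the coupling, and even then I'd first wash the fresh prep with 0.5 M NaCl to remove merely adsorbed protein, or stabilise the linkages with cyanoborohydride.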